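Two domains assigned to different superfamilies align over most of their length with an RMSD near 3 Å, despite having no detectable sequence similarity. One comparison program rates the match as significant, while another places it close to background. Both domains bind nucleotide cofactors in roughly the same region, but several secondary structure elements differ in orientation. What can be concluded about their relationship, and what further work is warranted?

The domains probably share a structural core, but common ancestry is unproven. Nucleotide-binding folds, especially Rossmann-like ones, tend to bind ligands in the same place, so that observation fits either remote homology or convergence. Separate superfamily assignments don't exclude homology, and programs often disagree because their scores and background models differ.

I would proceed in this order:

- Check how the RMSD was obtained. A rigid 3 Å fit over 150 residues means much more than one over 60. If hinges were used, recalculate it over all the same matches with one rigid fit of the original coordinates, since bending also makes unrelated domains fit. Confirm that strand order and connectivity agree.
- Compare both with unrelated domains of similar size and architecture using DALI and TM-align. A TM-score above 0.5 supports a shared fold, but the pair should also stand out from other nucleotide binders.
- Build deep sequence alignments and compare profiles with HHsearch. A probability above about 95%, extending beyond one binding loop, would be strong evidence.
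- Superpose the cofactors and look for equivalent conserved residues making equivalent contacts. Shared unusual features count for more than a generic glycine-rich loop.
- Check ECOD and search with Foldseek for intermediate families linking the two.

If profile evidence and distinctive site features agree, propose remote homology. Otherwise, report structural similarity with a comparable binding location and retain the separate assignments.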